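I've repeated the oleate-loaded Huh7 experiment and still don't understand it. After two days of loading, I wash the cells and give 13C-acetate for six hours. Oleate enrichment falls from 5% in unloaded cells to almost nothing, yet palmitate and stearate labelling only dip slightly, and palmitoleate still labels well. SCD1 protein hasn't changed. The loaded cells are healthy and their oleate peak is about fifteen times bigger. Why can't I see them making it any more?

They probably are still making it, and the new oleate is being diluted by what you loaded. The same amount of labelled oleate in a pool fifteen times bigger would take 5% down to about 0.3%, which is easily lost in the natural abundance correction. Washing doesn't remove oleate stored in lipid droplets. The other fatty acids haven't been swamped in this way, and the labelled palmitoleate suggests that SCD1 is still working.

A real reduction could be hiding underneath, since oleate loading can dampen lipogenesis and unchanged protein doesn't guarantee unchanged flux. I'd separate the two like this:

1. Start with your existing data. Multiply excess enrichment by the amount of oleate, normalised to internal standard and cell protein. Similar values mean that dilution explains it, but if enrichment is within the noise, you can't distinguish unchanged synthesis from none.
2. Rerun the extracts with selected ion monitoring, covering m/z 296 to 314 for methyl oleate. Look at M+4, M+6 and above, where natural background is tiny. Keep the large peak below saturation, and use loaded cells without tracer as the baseline.
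3. For a direct test, give about 25 to 50 µM uniformly labelled 13C-stearate on BSA for four to six hours and quantify M+18 oleate, which has essentially no natural background. Compare the amount formed per milligram of protein, and measure labelled stearate too, in case uptake differs. Include an SCD1 inhibitor, such as 1 µM A939572, to confirm the signal.
4. If you need to stay with acetate, label for 24 hours and analyse phospholipids separately from triglyceride, where most of the loaded oleate sits. Bear in mind that the cells will be drawing down their stores during that time.

Check that your column separates oleate from cis-vaccenate, which is made from palmitoleate and can carry label into the same peak. In future runs, report the amount of labelled product alongside percent enrichment.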